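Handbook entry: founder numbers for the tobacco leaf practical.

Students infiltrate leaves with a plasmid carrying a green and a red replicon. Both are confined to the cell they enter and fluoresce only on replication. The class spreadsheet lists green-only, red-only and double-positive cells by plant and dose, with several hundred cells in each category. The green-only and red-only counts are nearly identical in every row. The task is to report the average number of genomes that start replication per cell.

These counts arise because each cell draws a random number of founders and shows both colours only if it has at least one of each. When one colour founds less often, as can happen even on a shared plasmid, doubles become rarer and an equal-share calculation runs low. Such a skew would show as unequal single-colour counts. Here those counts match in every row, so the shares are balanced and the standard conversion is right.

1. For each row, divide the double-positive count by the total of all three categories to get f. Leave out dark cells, because the formula describes fluorescent cells only.

2. Calculate the Poisson mean as λ = 4 artanh(f). Each colour has mean λ/2, which makes the expected double-positive fraction tanh(λ/4). For instance, an f of 0.40 would give a λ of about 1.7.

3. Calculate λ/(1 − exp(−λ)), the mean per fluorescent cell. This is larger, about 2.1 in the same example, because it excludes cells without founders.

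4. Combine plants within a dose if their estimates are similar, and obtain an interval by resampling whole plants. Cells from one plant share its condition and handling, so resampling cells would overstate the precision.

5. Check co-delivery with non-replicating reporters, and compare estimates across a tenfold range of inoculum and against separate plasmids. High co-expression and a steady λ argue against delivery setting the number.

6. Report both means with their intervals, and include the single-colour counts so that readers can see why a share of one half was used.

The result assumes independent, Poisson-distributed founders and no spread between cells. It covers only lineages that become visible, and it is an average that individual cells can exceed.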